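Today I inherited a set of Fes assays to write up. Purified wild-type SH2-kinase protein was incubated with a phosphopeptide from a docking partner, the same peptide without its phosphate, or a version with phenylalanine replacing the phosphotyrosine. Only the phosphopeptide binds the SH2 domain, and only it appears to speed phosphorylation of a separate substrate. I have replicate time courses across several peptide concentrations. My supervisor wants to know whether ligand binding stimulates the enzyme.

Does my nonbinding control change anything in the enzyme? It could if binding had been removed by mutating the SH2 arginine. That substitution can leave the domain folded while perturbing its kinase-activating surface, and I would then want ligand-free HSQC spectra of mutant and wild type. Here, though, every tube contains the same wild-type protein, and all the changes are in the peptide. There is no mutant domain to characterise, so I can analyse these assays in the ordinary way.

I will take initial rates from the linear part of each time course, subtract the no-enzyme blank and divide by the rate without added peptide. Then I will plot relative rate against concentration for all three peptides, showing the variation between replicates. If the phosphopeptide curve levels off, I will fit its maximum and half-maximal concentration and compare the latter with the binding data.

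Provided the increase is reproducible and both controls stay flat, I will write that phosphopeptide binding stimulates purified Fes under these conditions.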